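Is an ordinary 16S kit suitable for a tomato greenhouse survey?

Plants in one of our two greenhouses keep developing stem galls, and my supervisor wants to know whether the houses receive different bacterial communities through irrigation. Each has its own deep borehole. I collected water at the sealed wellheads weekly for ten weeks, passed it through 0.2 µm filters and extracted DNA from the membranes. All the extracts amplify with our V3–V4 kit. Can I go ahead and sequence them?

Accepted answer: Yes, carry on with your kit. The deciding detail is that you sampled groundwater at the wellhead, before it had touched a plant or stood in the light.

Had you ground up the stems, most of the DNA would be tomato, and those primers would return largely plastid and mitochondrial sequences. The remedy there starts with a trial run using 799F/1193R and gel size selection. If host still dominates, non-extendable oligos matched to the remaining organelles go into the first PCR. How well this works varies from lab to lab, so test it should you ever sample the galls themselves.

Your filters hold no such mass of plant material, and custom oligos would add cost without freeing any useful reads. Prepare every library the same way, and take an unused filter through extraction and sequencing, since groundwater can be low in biomass. Classify the reads, choose a common depth from the rarefaction curves, and compare the wells across dates. A difference would describe the two water supplies, but would not by itself explain the galls.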